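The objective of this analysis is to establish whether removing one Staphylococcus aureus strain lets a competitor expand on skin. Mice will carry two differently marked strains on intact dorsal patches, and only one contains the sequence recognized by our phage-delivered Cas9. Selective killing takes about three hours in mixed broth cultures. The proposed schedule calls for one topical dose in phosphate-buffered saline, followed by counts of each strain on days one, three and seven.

Competitor expansion can be interpreted only if the target is actually killed. A small saline dose dries within roughly 15 minutes, probably before infected cells can express enough Cas9. An unchanged competitor count might then be mistaken for an absence of competition.

We will substitute a sterile, antimicrobial-free hydrogel, checked for compatibility with the phage and both strains. Each patch will receive 500 particles per bacterium, prepared as 10 µL of stock in about 40 µL of gel and left wet. A pilot will confirm at least three hours of moisture. Otherwise, all groups will get extra gel or non-absorbent covers, which will also be sampled. Non-targeting and phage-free gels will control for moisture favoring either strain.

We will first calculate day-one target killing as the mean log₁₀ count with non-targeting gel minus that with targeting gel. Only if killing is evident will we estimate competitor expansion, as its mean log₁₀ count with targeting gel minus that with non-targeting gel on each later day. Evidence for gel is sparse, so day-one saline groups for both phages will check the vehicle effect.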